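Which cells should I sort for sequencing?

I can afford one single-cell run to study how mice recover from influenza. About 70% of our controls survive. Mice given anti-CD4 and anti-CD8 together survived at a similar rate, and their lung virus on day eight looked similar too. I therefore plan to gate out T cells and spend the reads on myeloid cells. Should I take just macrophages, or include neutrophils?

Best answer: Hold off on that gate, because your data have not cleared T cells. The subsets can restrain one another and harm tissue, so losing just one can be deadlier than losing both. Similar early viral loads also leave late clearance untested.

Before choosing cells, run these groups side by side: isotype, CD4 depletion, CD8 depletion, and double depletion. Budget roughly 25 mice each to catch survival dropping to a fifth, and about triple that for a drop to two fifths. Verify depletion in lung and keep it going through recovery. Record weights every day and lung virus near week three, bearing in mind that this samples only survivors.

Use log-rank tests against isotype at 0.05/3. If any depletion shifts survival either way, slows weight regain, or leaves more virus, T cells belong in your sort. Drop them only if the confidence intervals for every depletion rule out effects you care about.

Labs get mixed results, and your model may show no reversal. Check by testing double against each single depletion, with correction.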